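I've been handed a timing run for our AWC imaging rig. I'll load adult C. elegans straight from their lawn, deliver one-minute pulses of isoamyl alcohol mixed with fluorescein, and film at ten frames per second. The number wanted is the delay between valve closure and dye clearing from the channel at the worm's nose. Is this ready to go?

Going directly from culture to test gives me pause, since a physiological state can persist after its source is gone. Diatoms fed a little broth beforehand give more colonies in a later DNA transfer, possibly for that sort of reason. And in just-fed worms, AWC's calcium rise on odor removal can be missing entirely. That is unexplained and varies between labs, so anyone measuring the rise should check fed against starved animals.

But feeding history can only act on a readout that passes through the animal's physiology. Mine is dye being washed out of a channel. The worm is there to fill the trap so that the flow is realistic, and the dye will clear whether its neurons respond or not. I'll load from the lawn and run it as written.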